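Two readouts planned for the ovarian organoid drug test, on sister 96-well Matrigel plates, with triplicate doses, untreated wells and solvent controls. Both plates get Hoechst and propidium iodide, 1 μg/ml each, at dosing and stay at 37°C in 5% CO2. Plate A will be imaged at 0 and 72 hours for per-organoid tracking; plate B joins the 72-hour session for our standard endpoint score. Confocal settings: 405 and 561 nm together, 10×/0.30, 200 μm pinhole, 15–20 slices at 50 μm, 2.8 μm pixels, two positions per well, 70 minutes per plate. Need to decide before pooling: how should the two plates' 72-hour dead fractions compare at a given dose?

Both plates have the same 72 hours of drug and dye exposure, temperature and CO2, so any effect of prolonged Hoechst staining is shared. The only real difference is plate A's scan at time zero. Could 405 nm light on Hoechst-stained DNA cause extra death or sensitise cells to the drug?

That would need a substantial light dose, as can build up in frequent time-lapse imaging. Here the 70 minutes is spread over up to 192 positions, giving roughly 20 seconds per stack, or about a second per slice, including movement. Each field is scanned in one session with a low-aperture objective and coarse pixels, and Hoechst absorbs only weakly at 405 nm. At ordinary laser powers, this should add negligible death compared with well-to-well scatter. The final scan is common to both plates and too late to alter the score.

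The 72-hour dead fractions should therefore agree at each dose within normal replicate variation. Score both the same way, normalise each to its own solvent controls, and pool them.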